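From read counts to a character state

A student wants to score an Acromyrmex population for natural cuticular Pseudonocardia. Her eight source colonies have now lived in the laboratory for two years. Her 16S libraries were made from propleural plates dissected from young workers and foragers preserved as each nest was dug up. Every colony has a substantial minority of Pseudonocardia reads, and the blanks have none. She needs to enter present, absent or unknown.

Most people would simply enter present, and following the reads back to their sources shows that this is correct.

Pseudonocardia DNA in an ant extract can be written as T = N + A + G + B. Here N comes from the native cuticular population, A from cuticular bacteria acquired in captivity, G from the gut, and B from processing contamination. A detection shows that T exceeds zero, whereas the character concerns N.

The term A matters when workers are sampled after laboratory rearing, which can add bacteria that wild ants lack. The term G matters when whole ants are extracted, because gut and cuticular forms share a 97% 16S cluster. In either case T can be large while N is zero.

These libraries came from plates of workers preserved at excavation. Thus A is zero, whatever later happened to the colonies, and dissection makes G negligible. The blanks indicate that B is negligible too, leaving T ≈ N.

The signal is consistent across colonies, and a minority share is normal for wild carriers. She enters present and continues her analysis.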